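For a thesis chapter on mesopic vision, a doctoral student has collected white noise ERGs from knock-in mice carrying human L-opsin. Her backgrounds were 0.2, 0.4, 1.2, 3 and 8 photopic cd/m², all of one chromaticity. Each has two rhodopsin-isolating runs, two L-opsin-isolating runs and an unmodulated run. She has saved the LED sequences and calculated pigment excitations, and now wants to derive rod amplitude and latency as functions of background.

The standard treatment takes the first trough and next peak at every background, which wrongly assumes that light only shrinks and hastens one waveform. In symbols, it assumes h(τ) = a·d(kτ), where d is the dim response and a and k are positive.

Silent substitution guarantees no such thing, since it selects a pigment without selecting the downstream circuit. As a working description, write h ≈ a·d − b·c, where c is the directly driven cone response. In dim light the first term dominates. At about 2.5 to 10 cd/m² the second takes over, with b only a little below one at similar contrast. The cone peak then appears as a trough near 40 ms, easily confused with the rod trough near 32 ms. She must decide which term she is seeing before measuring anything.

First, she should estimate h by averaging s(t)v(t + τ), where s is pigment contrast and v is voltage, and dividing by the variance of s. This works because well-separated noise samples are uncorrelated. Substituting an LED sequence could flip the answer. The L-opsin and unmodulated runs get identical processing.

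Next, for each h larger than the noise, she should calculate the signed correlations r(h, d) and r(h, −c), using c from the same background. A high first value indicates a rod shape, and a high second value indicates inversion. Using r² would conceal the direction.

Only rod-shaped levels go on her curves. The others, probably 3 and 8 cd/m², get their own panel, unflipped and never counted as zeros. For retained traces, the first 6 ms define baseline for the troughs N1 and N2, P1 is measured from N1, and times start at zero lag. Finally, pointwise correlation of repeats shows which levels are unreliable, as is likely near the transition.

The equation establishes no mechanism, and laboratories disagree about the effect, so her own overlays must confirm it.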